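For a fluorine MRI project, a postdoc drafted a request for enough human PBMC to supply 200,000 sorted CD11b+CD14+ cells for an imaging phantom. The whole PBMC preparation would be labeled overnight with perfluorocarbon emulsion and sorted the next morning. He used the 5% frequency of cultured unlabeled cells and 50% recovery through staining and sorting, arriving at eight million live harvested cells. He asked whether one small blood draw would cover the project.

Sorted yield comes from monocytes that leave the flask and still stain for CD14. After overnight perfluorocarbon labeling, their frequency may be only 5–12% of the unlabeled value, even in a healthy culture. His draft could therefore supply just 10,000–24,000 cells. He should provisionally budget 200,000 / (0.05 baseline × 0.05 labeling factor × 0.50) = 160 million live harvested PBMC, well beyond a small draw. The factor is weakly established, so he should check monocyte yields with and without label in several donors before ordering. The recovered cells may also be atypical.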